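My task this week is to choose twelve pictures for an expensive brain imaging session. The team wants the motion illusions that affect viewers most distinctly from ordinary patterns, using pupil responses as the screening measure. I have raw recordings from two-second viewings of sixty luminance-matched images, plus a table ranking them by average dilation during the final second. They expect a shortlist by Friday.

The ranking uses only the final second. Illusions can start constricting the pupil around 350-500 ms and then recover, so I could reject the most distinctive pictures.

I will rebuild the table from baseline-corrected means over both seconds, adding each image's slope of diameter against time at about 400-650 ms. That interval is provisional, so I will verify it against our curves. I will shortlist by within-viewer differences from similar, non-illusory patterns, requesting such controls if none exist. Unless their contrast and spatial frequency match, I might simply be selecting for those properties.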